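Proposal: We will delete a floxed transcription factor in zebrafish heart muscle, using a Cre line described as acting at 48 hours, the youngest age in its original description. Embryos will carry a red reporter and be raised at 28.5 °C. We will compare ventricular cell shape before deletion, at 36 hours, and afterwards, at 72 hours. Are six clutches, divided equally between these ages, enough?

Review: The replicate count rests on a start time borrowed from the first age anyone examined. Such an observation shows that an event has happened, but leaves open how long ago. Here, the 36-hour hearts could already be mutant. If so, the comparison would probably understate the defect, and more clutches would only make the wrong estimate more precise.

That is a suspicion for your fish, but it can happen in mice. AMH-Cre, usually cited at embryonic day (E) 14–15, can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, with the target protein disappearing about a day later. Documenting its onset takes samples before E12.5. Results are mixed between labs, so each line needs checking locally.

Before allocating clutches, stain embryos at 24, 36 and 48 hours for the reporter and the factor, and go younger if the first are labeled. Choose a baseline with no labeling and intact protein, confirm by PCR that the target is unexcised, and estimate your replicate needs at that age.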